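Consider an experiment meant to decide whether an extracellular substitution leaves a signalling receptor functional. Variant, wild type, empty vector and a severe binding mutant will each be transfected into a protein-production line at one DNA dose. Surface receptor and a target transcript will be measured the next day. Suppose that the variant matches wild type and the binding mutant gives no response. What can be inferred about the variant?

Every observation shares one host and one protocol. A receptor variant can pass such a test and fail elsewhere, though how widely this occurs is unknown. A control that fails everywhere cannot reveal it.

To compare settings, use a pathway luciferase reporter and model its light as L = t(b + r), where t is transfection efficiency, b is background and r is the receptor's contribution. Dividing by cotransfected β-galactosidase removes t. Subtracting empty vector removes b. Scaling to wild type gives:

A = (variant − empty vector)/(wild type − empty vector) = r(variant)/r(wild type).

Nothing here cancels any dependence of that ratio on host, dose, readout, timing or serum. Therefore, fix the last three and measure A at three DNA doses in both the production line and a disease-relevant line.

If A stays near one at all doses only in production cells, trust the relevant line. If lower doses or matched conditions lower it in production cells, adopt them. If it stays near one in both while defective controls fail, conclude that no defect was detected under those conditions.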